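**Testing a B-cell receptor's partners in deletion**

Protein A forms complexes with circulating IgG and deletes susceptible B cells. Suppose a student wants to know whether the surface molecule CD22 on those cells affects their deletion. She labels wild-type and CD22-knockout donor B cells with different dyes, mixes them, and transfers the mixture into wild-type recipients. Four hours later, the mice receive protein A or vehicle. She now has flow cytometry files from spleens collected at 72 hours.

Begin by asking whose antibodies formed the complexes. When the recipients differ in genotype, lifelong loss of an immune gene may change their IgG amount or subclasses. Weaker deletion may then reflect poorer complexes, and both strains need the same added IgG before challenge. Here, both kinds of donor cell sit in the same wild-type animal and meet the same complexes. A different antibody pool cannot explain a gap between them, so the ordinary paired analysis is appropriate without supplementation.

1. Gate on live single B cells and separate the two donor populations by dye. Identify susceptible target cells by the same criteria in each, keeping non-target cells as a specificity check.
2. Calculate target recovery for each donor genotype in every mouse by dividing the number recovered by the number transferred.
3. Average recovery across vehicle recipients separately for each donor genotype. Separate baselines matter because knockout cells may home or survive differently even without treatment.
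4. For each population in each treated mouse, calculate depletion as 1 − (treated target recovery / mean vehicle recovery).
5. Subtract knockout depletion from wild-type depletion within each treated mouse. Report the mean difference with a confidence interval. Resampling whole mice within the treated and vehicle groups preserves the pairing and includes uncertainty in the baselines.
6. Confirm that non-target cells were spared, and swap the dyes when repeating the experiment to exclude a labelling effect.

A positive difference means that cells from the knockout are less readily deleted, while a negative difference means that they are more readily deleted. A narrow interval around zero indicates that CD22 on the target cell makes little difference at this dose and time, whereas a wide interval leaves the question open. The student can report any clear difference as a property of the donor cells, using the data she already has.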